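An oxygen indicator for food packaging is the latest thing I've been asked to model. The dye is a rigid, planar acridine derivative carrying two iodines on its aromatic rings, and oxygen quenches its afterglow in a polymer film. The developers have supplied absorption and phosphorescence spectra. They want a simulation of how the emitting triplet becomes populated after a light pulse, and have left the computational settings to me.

Ordinarily I'd fit the functional to the bright singlet and lowest triplets, but that could approve one that misplaces the states supplying most of the spin–orbit coupling. Between ππ* states the coupling is tiny. Excitations out of iodine's in-plane lone pairs offer around a hundred times more, enough to matter from far above S1. Because these nπ* states transfer charge, B3LYP may put them upwards of 1 eV too low, overstating their admixture however good the spectrum looks.

I'll therefore keep adding ADC(2) singlets and triplets until I have located the nπ* states of both iodines and the first C–I σ* excitations. Each candidate functional gets compared on those states, matched by orbital shape with the basis and pseudopotential held constant. Serious underestimation disqualifies it. M06-2X and BHLYP belong on the shortlist even if they blue-shift the absorption. My trajectories will then extend far enough up to contain the strongly coupled states.

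This reasoning has had little testing beyond iodinated BODIPYs. I'll inspect the acridine's couplings at planar, relaxed and bent geometries before fixing the state count.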